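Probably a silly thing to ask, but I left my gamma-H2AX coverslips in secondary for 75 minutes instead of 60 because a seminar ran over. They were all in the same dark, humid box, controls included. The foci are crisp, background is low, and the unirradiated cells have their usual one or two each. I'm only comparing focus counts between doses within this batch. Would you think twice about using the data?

No, I'd use the data without hesitation. An hour in secondary is a convenient convention, and 75 minutes is well within the normal range. Every coverslip had the same incubation, so your comparison between doses is fair.

The most you might expect from the extra time is slightly brighter staining or a little more background. Your crisp foci, low background and usual counts in the unirradiated cells show that it caused no trouble. Write 75 minutes in your notebook and carry on, with no need for a repeat or an extra control on this account.

Count as you normally would, with the same imaging and detection settings across all doses, ideally blinded. Set the exposure on your brightest sample so that neighbouring foci don't saturate and merge.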